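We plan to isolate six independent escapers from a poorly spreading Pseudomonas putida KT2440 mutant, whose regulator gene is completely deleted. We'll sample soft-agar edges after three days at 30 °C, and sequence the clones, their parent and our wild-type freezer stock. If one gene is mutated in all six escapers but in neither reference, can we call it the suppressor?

Simple reversion, the standard objection, is excluded because the whole gene is gone. What remains is that your isolates will have been through a selection that could improve any strain, while your references will not. With that design, adaptations to the procedure look just as new and reproducible as mutations that answer the defect.

Three days at a moving edge may favour faster spreaders regardless of genotype, and the freezer stock never faces that pressure. You could therefore name a general spreading gene as the suppressor, while real ones go unnoticed as single hits. There is modest evidence for this in Listeria, so treat it as a possibility to test in your species.

Six out of six would establish selection, but it may be selection for life in soft agar. Add at least two independent wild-type edge isolates, grown, picked and purified exactly like the escapers. Subtract the appropriate parent's variants from each genome. If your gene is also hit in selected wild type, even at other residues, regard it as a probable assay adaptation. Then ask whether the escaper-only changes, large deletions included, gather in one operon or pathway that could offset the missing regulator, and rebuild one in the unselected mutant before calling it a suppressor.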